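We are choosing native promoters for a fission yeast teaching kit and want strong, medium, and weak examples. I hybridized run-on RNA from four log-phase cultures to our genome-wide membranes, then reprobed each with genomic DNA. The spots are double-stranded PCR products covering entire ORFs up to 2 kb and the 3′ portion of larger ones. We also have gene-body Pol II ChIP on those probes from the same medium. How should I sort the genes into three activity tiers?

Before drawing tiers, make sure a promoter isn't getting credit for sitting in front of a short gene. In budding yeast, DNA-normalized run-on signal declines with ORF length, while Pol II ChIP declines only a little. That extra decline should be treated as technical. Shifting your two probe sets until they meet at 2 kb would leave it in place. The evidence is from one array platform, so measure the effect on yours as follows.

1. Divide each run-on by its membrane's genomic DNA signal, normalize, and average the four cultures. Don't divide by length as well.
2. Keep genes measured in both assays, take log2, and standardize each assay to z-scores. Write down the run-on log2 mean, m, and standard deviation, s.
3. Separate the genes at 2 kb, where your probes change.
4. In each set, draw two lowess curves of z against ORF length, one per assay. Try a 20% span and increase it if they look ragged.
5. At each gene's length, read off b = run-on curve − ChIP curve. This is the essential quantity, since it captures the gradual drift as well as the step. Smooth curves let each gene keep its individual behavior, which you want because ChIP counts idle polymerases too.
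6. Look at 2^(b × s), your fold error. If the curves coincide, use your existing values.
7. If they don't, calculate rate = 2^((run-on z − b) × s + m), rank, and cut into tiers.

Afterward, confirm that the length profile matches ChIP's and has no added break at 2 kb. See whether Spearman correlations with H3K36me3 and a separate Pol II dataset improve over the uncorrected values.

You are assuming that ChIP's slope is biological and that elongation speed is uniform. Your spots also detect both strands, so check the finalists for antisense transcription.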